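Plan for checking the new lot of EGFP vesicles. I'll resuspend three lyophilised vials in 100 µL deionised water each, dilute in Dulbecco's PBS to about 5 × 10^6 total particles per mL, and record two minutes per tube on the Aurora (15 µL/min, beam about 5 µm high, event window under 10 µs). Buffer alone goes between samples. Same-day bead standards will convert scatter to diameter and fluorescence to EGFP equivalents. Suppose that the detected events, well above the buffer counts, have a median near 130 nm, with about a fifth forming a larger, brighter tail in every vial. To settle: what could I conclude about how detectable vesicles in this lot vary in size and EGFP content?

Between the vial and the histogram, vesicles can stick to tubes, clump, or fall below the trigger, so it is worth asking whether any step could manufacture that tail. The obvious candidate is several particles crossing the laser together. At 15 µL/min and 5 × 10^6 per mL, about 1,250 particles arrive each second, including those too dim to trigger. With a window under 10 µs, only about 1% of events should contain a second particle. Making a fifth of events this way would take nearly twenty times your concentration, so coincidence cannot plausibly explain the tail. Your buffer runs also argue against background or carryover.

Drying and resuspension could leave some vesicles fused or stuck together. These would be real particles in the preparation, and scatter alone cannot distinguish them from vesicles that were always large. That limits claims about the tail's origin, but it remains a property of the lot as you will use it.

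The last step is detection and conversion. Small, dim vesicles are left out, and diameter depends on the refractive index assumed in the scatter model. Those effects can shift the median and the tail's percentage, but would not turn a uniform population into one with a larger, brighter tail. Free EGFP released during reconstitution would be too dilute and dispersed to produce such events.

You could conclude that the detectable particles are heterogeneous in size and EGFP content, with a median scatter-equivalent diameter near 130 nm and a larger, brighter fifth that is consistent across three vials. Report the distributions with the trigger threshold, detection limits and assumed refractive index. The larger particles carry more EGFP each, though not necessarily more per unit volume, and the median for all vesicles, including undetected ones, is probably lower.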